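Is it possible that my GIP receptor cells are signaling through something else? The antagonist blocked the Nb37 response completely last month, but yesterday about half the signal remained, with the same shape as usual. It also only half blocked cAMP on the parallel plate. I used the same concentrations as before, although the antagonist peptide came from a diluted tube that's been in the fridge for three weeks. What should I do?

Your antagonist has most likely lost activity. Dilute peptides stick to plastic and can degrade over three weeks in the fridge, and partial block in both assays with unchanged kinetics fits a lower effective dose much better than a new pathway.

Make a fresh dilution from an untouched frozen aliquot or powder, using low-binding tubes and buffer with 0.1% BSA. On one cAMP plate, compare old and fresh antagonist at your usual concentration and at three- and tenfold above and below it. Preincubate for 15 to 30 minutes, challenge with your usual GIP dose, and include a GIP concentration curve. If fresh peptide restores full block, discard the old tube and repeat yesterday's experiment.

If both fall short, check that GIP curve. A leftward shift from last month suggests a stronger agonist stock or higher receptor expression, either of which can overcome a competitive antagonist. Retest at about the EC80, ideally with earlier-passage cells. If the curve is unchanged, try a new antagonist lot. I would only pursue another receptor if GIP also activates cells lacking the GIP receptor.

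From now on, freeze concentrated single-use aliquots at −80°C and dilute on the day. It is also worth flagging any other recent runs that used the fridge tube.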